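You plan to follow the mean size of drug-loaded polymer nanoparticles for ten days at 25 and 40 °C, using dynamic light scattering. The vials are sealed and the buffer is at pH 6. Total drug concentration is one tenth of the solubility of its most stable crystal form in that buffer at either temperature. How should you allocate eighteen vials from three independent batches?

Model answer: A pooled signal can conceal unusual contributors, as a visual neuron's summed response hides the shapes of its individual inputs. In concentrated drug nanosuspensions, especially fine, warm ones, a steady Z-average can accompany growing needles, so microscopy must precede any stability claim.

Crystal growth, however, requires a supersaturated solution. Even if every particle released all its drug, this buffer would reach only a tenth of saturation. No needles can grow in it, and the ordinary design serves.

Assign one vial per batch to each temperature on days zero, five and ten. Average repeat readings within vials, and compare size changes with batch as the replicate.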